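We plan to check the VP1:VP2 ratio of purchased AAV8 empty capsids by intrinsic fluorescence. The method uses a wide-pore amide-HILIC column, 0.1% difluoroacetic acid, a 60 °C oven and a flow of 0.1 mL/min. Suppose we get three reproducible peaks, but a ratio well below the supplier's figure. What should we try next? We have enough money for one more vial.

Your ratio assigns signal to each protein solely by when it leaves the column. Whenever position is the only evidence of identity, substances that travel together are counted under one name. People assaying fungal extracts for the plant hormone auxin meet this on chromatography plates, where another metabolite can reach the same height and pass for the hormone.

Your detector sees tryptophan in both VP1 and VP2, so whatever falls within the VP2 boundaries becomes VP2. You could end up rejecting good capsids as poor in VP1.

That is the known direction of error for AAV2. At 60 °C, overlap can roughly halve its apparent ratio, despite three peaks and tight replicates, whereas near 25 °C the pair separates almost to baseline. For AAV8 this is only a suspicion, but you can test it with the vial you have.

Run one sample at 25, 45 and 60 °C with a shallow gradient, allowing for later elution when cool. If VP1 rises and VP2 falls on cooling while their sum holds steady, overlap is indicated. Use the temperature that resolves them best, provided recovery and carryover are acceptable, and cross-check by intact mass spectrometry. If they still overlap and you have no independent check, report them together.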